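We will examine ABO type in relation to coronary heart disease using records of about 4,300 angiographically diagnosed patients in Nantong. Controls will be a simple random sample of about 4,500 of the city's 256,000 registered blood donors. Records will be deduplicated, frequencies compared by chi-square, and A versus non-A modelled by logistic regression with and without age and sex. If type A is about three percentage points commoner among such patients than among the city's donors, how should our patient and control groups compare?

You are keeping under 2% of the donors, so it is fair to ask whether the sample could misrepresent them. The precision of a simple random sample, though, depends on the number drawn and hardly at all on the fraction. If roughly 30% of donors are type A, 4,500 controls estimate that frequency with a standard error of about 0.7 percentage points. Erasing a three-point gap through control sampling alone would take an error of more than four standard errors, which is very unlikely. The pool's age and sex distributions will be reproduced similarly well.

Donors will probably be younger and healthier than your patients, and may differ in sex ratio. ABO type is fixed at birth and varies little with age or sex, so adjustment should not move the estimate much, although limited age overlap can widen its interval. Donor selection matters if you generalise to all residents, but your three-point difference is already defined against donors.

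You should therefore see type A about three percentage points more often in your patients, for example 33% against 30%, giving an odds ratio near 1.15. The standard error of the difference is about one point, so a typical 95% confidence interval would run from roughly one to five points. The A versus non-A comparison has roughly 85% power at the 5% level, with somewhat less for the four-group chi-square. Expect a similar but less precise adjusted odds ratio. Your sampling plan is sound for this comparison.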